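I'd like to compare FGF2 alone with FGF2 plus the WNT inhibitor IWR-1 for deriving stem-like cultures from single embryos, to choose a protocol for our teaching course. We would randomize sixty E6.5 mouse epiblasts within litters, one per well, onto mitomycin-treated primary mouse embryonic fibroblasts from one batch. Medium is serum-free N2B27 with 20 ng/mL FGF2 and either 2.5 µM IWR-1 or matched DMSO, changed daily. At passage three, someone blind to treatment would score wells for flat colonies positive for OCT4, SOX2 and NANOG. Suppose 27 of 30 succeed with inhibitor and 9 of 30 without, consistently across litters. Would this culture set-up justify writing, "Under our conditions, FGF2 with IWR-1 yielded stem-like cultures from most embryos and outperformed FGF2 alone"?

I should start with the feeders, because they supply more than a surface. They secrete signals, including activin-like factors and WNTs, so the FGF2 arm is not exposed to FGF2 as its only signal. Feeder WNT might drive differentiation in that arm, and IWR-1 might act partly on the feeders themselves. That would matter if I claimed a direct action on epiblast cells, or that the result would hold without feeders. My sentence only compares two recipes under our conditions, however, and both use the same feeder batch, so such effects are part of what I am comparing.

IWR-1 inhibits tankyrases, which have roles beyond WNT signalling, but the sentence names the compound without assigning a mechanism. DMSO is matched. Any residual mitomycin, and the insulin and other supplements in N2B27, are shared by both arms, while daily changes limit differences from FGF2 decay.

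Could something else pass as a success? Fibroblasts should not form flat colonies positive for OCT4, SOX2 and NANOG, and arrested feeders cannot expand. Surviving epiblast could briefly retain the markers, but colonies at passage three have had to propagate. That supports “stem-like”, which makes no claim of proven pluripotency or indefinite self-renewal. Blind scoring protects against a generous reading of one arm.

Each well represents one embryo, and randomizing within litters guards against differences in stage and background. The supposed outcome is 90% against 30%, a difference of 60 percentage points with a 95% interval of roughly 40 to 75. The lower confidence limit for 27 of 30 is about 74%, comfortably above half, and consistency across litters rules out one lucky litter driving the result.

With those results, the set-up would justify the sentence as written. I would run the comparison as planned and, on that outcome, choose FGF2 with IWR-1 on these feeders for the course.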